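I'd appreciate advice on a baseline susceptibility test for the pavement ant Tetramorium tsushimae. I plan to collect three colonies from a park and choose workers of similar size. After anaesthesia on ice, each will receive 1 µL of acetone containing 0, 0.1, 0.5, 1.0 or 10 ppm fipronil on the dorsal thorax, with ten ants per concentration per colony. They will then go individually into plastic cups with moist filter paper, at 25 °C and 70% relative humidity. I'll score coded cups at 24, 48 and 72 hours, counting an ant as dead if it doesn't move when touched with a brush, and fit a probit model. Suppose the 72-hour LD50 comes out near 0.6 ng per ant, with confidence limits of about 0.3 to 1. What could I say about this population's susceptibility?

The treatments deliver about 0.1, 0.5, 1 and 10 ng per ant, so an LD50 of 0.6 ng lies well within the tested range, and 72 hours allows for fipronil's slow action.

Chilling and acetone could contribute to mortality, since 1 µL is a large drop for such a small ant. However, brief chilling is usually tolerated, acetone evaporates quickly, and the zero-dose ants receive both, along with the same isolation. Handling deaths numerous enough to shift the estimate materially would be obvious in that group. Mortality below roughly 10% can be accommodated in the probit model, with little effect relative to the threefold confidence interval. Some solution may spread beyond the thorax, so the figure describes applied dose.

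With low control mortality, the result supports saying that workers from these three colonies are killed by very small topical doses of fipronil, with a 72-hour LD50 of about 0.6 ng per ant (limits 0.3 to 1) under these conditions. That is a usable local baseline. Classifying the population as resistant or fully susceptible relative to others would require a reference population tested in the same way.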